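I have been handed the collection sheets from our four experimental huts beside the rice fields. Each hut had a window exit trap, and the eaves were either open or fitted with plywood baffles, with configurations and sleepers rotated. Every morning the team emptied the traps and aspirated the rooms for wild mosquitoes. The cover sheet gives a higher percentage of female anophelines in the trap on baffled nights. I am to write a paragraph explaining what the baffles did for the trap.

A mosquito reaches these sheets by entering a hut and then ending up in the trap (T) or staying in the room (R). Those that escape or never enter go uncounted. Baffles are meant to block escape, but they may hinder entry too. Since the percentage is T/(T+R), halving the room count lifts an even split by nearly 20 points without one extra capture. Neither rotation nor a significant P value would tell me why it rose, so I need the counts before I offer a mechanism.

First, I will tabulate T, R and T+R per hut-night for each configuration, keeping anophelines apart from culicines.

Second, I will estimate the baffled-to-open ratio of each count, with confidence intervals, from a count model allowing for hut, sleeper and date. The ratio for T matters most, because it answers whether the trap caught more.

Third, I will divide the pooled trap ratio by the pooled room ratio. That gives the pooled share's odds ratio and shows which count drove it.

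Fourth, I will choose my wording. If T is flat or lower while R falls, I will write that the share rose because fewer mosquitoes were found in the room, with no demonstrated increase in capture. A smaller total despite blocked exits would suggest restricted entry, which I can only call possible because nobody measured entry. If T rises and the total holds or grows, diversion into the trap is plausible.

Any percentage against control huts needs the same check, since baffling the controls changes that denominator. For expected performance, I will quote the configuration most like local houses and note that escapees are excluded.

The evidence for this concern is thin and other labs' results are mixed, so it may not apply to our huts. I will check our own intervals, remembering that a wide one leaves room for a real gain.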